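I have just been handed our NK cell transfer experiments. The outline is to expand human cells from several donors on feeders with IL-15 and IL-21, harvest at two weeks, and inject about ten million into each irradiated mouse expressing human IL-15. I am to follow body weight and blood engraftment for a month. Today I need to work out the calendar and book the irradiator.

My instinct is to supply cytokines until harvest, but the cells would arrive activated, and some donors could cause sharp weight loss within two days. So I will wash them on day 12 and withhold every cytokine, even IL-15, until injection on day 14. Engraftment should hold. Radiation worsens the loss, so I will book day 10, starting at 0.9 Gy if our mice are NOG-IL-15. Other labs have had mixed results, so I will first pilot each donor beside irradiation-only controls, weighing daily and stretching the rest towards four days if needed and viability allows.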